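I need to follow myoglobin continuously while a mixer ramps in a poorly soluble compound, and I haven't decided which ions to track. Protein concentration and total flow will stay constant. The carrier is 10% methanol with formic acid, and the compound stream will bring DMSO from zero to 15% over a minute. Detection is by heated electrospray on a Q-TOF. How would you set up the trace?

Your spray solvent will be changing throughout the measurement. Whenever that happens, a peak can rise or fall simply because the protein is being shared out differently among charge states. A trace of the ions that dominate at the start could therefore sag during your ramp, and you would credit the compound with removing protein.

Low volatility doesn't mean that DMSO will add charge. It may do little up to about 3%, but across roughly 5–15% it can subtract charge even from acid-unfolded myoglobin, ending two or three lower. Some labs see otherwise, so map it on your own system.

Run the ramp without compound, recording whole envelopes. About forty one-second steps can be enough. Correct for dilution and the delay between mixer and source, so that each spectrum is assigned its true DMSO concentration. Find the strongest adjacent states at each step, and sum a range wide enough to cover them all. Flush and recheck the DMSO-free spectrum, then run the compound and compare it with that blank ramp point by point.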